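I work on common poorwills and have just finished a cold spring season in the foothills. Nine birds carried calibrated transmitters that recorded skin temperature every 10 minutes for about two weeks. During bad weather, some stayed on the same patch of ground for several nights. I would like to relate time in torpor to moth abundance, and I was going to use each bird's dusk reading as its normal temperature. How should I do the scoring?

Scoring from dusk readings could erase torpor on your coldest days, since a bird still cold at dusk gets too low a threshold. Its most frequent temperature may be torpid too.

Instead, take the 80th percentile of each bird's entire valid record, subtract 3°C, and count runs of at least two readings below that. Plot the percentile to confirm that it lies in clearly warm stretches, which must exceed about a fifth of the record. Where it doesn't, treat durations as minimum estimates. This is an unvalidated rule borrowed from bats, so see whether other margins change your answer.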